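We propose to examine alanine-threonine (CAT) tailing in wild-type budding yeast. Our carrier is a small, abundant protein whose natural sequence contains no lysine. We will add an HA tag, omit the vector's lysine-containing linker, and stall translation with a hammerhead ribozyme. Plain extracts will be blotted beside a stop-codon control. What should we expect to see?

A construct designed to lack a whole class of sites makes me ask what else was sacrificed, since one intervention can remove several functions. Depleting Sec22b to block one transport route in immune cells, for example, can also deplete a separate set of endosomes.

For that to happen here, the carrier would have to lose residues on which it depends. GFP does suffer when its lysines are replaced, possibly by misfolding, and its rare-codon reporter shows no aggregates in plain extracts. That is why aggregate work uses the tolerant Protein A ZZ domain with a ribozyme. Your carrier, however, keeps its natural sequence, so there are no substitutions to damage it.

Proceed as written. With no lysines for Ltn1 to ubiquitylate, tailing should be favoured. Expect a sharp band from the stop control and a smear just above that position from the stalled chain, and score that smear as tailing.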